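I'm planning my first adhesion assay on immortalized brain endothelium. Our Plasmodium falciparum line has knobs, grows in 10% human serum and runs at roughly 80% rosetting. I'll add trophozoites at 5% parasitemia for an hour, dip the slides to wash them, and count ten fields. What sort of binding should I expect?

What catches my eye is that your cells will already be bound to something when they arrive. An assay that relies on contact underreports anything whose contact surface is taken up. The blood protein ApoE, for instance, looks scarce to one antibody until certain sugars are trimmed off, possibly because they lie over the recognition site.

Your trophozoites will be wrapped in uninfected red cells, which probably keep their adhesin away from the monolayer. You may therefore get counts near background even if the line can adhere. Results from different labs conflict, so treat that as a possibility to test. Magnetic purification is no escape, as the mature infected cells just aggregate among themselves.

Alongside your planned slide, set one up with unpurified, synchronized rings, so that they are lying on the endothelium before rosettes develop. Use 500 µL per well at 5% parasitemia and 1% hematocrit, without heparin, and culture overnight until pigment appears. Adhesion is weak enough for dipping to undo it, so let both slides sit inverted on supports in warm, bicarbonate-free RPMI for 30 minutes, then fix. If the early start helps your line, preselected fields should show higher counts, with clusters on occasional endothelial cells.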